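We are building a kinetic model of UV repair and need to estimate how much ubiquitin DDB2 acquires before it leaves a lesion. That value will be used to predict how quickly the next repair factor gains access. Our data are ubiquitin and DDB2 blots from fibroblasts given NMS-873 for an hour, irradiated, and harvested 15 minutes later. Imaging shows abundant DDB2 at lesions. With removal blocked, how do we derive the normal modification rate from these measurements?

The inhibitor arrived an hour before the UV. Modification per molecule, M, roughly follows dM/dt = a(U) − rM, where attachment, a, depends on free ubiquitin, U, and r represents removal. Inhibiting p97 lowers r but, like proteasome inhibition, probably drains U beforehand. M can therefore fall while DDB2 accumulates, and your fit could underestimate normal attachment and mispredict handover.

Estimate attachment from the initial slope of ubiquitin per recovered DDB2 in drug-free cells. Because laboratories' findings conflict, check a pretreated time course alongside, with unirradiated controls for both.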